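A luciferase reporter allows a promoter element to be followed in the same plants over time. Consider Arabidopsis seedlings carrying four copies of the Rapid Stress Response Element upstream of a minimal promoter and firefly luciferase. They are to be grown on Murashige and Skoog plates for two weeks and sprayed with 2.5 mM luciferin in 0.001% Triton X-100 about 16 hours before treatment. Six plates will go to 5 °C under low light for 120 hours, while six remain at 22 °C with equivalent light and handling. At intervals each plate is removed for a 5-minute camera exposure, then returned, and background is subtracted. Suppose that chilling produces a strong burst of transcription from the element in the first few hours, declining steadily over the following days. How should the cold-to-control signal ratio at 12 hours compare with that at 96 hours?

Light output depends on recent transcription, but also on translation, luciferin, ATP and enzyme temperature. If this experiment gave a wrong answer despite normal-looking warm controls, the likeliest hidden step would be the conversion of transcript into light in the chilled plants.

One possibility is that days of cold disable the reporter, imitating a fading response. However, Arabidopsis acclimates at 5 °C and continues to make protein and ATP. Cold slows the luciferase reaction, but plates handled identically should experience a similar effect at both times. Any progressive loss would also steepen the stipulated decline without reversing it. Wounding a spare chilled plate at the end would confirm that it can still respond.

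The other possibility is that the single luciferin spray runs down faster in the warm controls, inflating the late ratio, helped by slower reporter turnover in the cold. To reverse the comparison, these effects would have to outweigh the entire fall from a strong burst over three and a half days. That is unlikely, since luciferin at this dose generally supports imaging for days, and luciferase activity turns over in its presence, limiting carryover of the early signal. Continued growth of the warm seedlings would tend to lower the late ratio further.

The cold-to-control ratio should therefore be clearly higher at 12 hours than at 96 hours. It should be well above one early, with light lagging transcription somewhat, and fall back toward baseline later, although its decline will not measure the transcriptional decline exactly.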